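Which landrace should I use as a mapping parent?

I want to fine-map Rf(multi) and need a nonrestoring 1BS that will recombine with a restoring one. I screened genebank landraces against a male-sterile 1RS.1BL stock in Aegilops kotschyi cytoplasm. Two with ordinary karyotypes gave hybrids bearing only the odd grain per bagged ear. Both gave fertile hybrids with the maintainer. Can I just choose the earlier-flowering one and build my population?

Best answer: Spend one generation on a backcross first, because both landraces may well carry a working Rf(multi). Near-empty F1 ears can be followed by normal restoration in BC1 without any increase in copy number. If that happens here, your mapping parents would both be restorers, and the contrast you meant to map would not exist. Fertility in the maintainer crosses offers no protection, as it points to a cytoplasmic effect without tying it to 1BS.

Here is what to do for each landrace.

1. Put 1RS.1BL maintainer pollen on the nearly sterile hybrid. This direction preserves the alien cytoplasm and leaves the landrace arm as the only 1BS in the family.
2. Screen the seedlings by banding or markers, keeping the half or so that are 1B + 1RS.1BL.
3. Grow them on one bench with three checks: an established restorer in single dose, the sterile stock, and material in wheat cytoplasm.
4. Bag ears ahead of pollen shed, then work out grains divided by spikelets for every plant.
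5. Judge them against the single-dose check, which usually reaches two thirds of full fertility, or some two grains per spikelet. Similar set is the most probable outcome, and it disqualifies that landrace as your nonrestoring parent.
6. If the ears remain empty, keep backcrossing and bring in a second tester. Accept the parent only when both confirm the sterility. Also test the actual cross you will use for scoring, since a good restorer can fail with certain partners.

Growing the odd selfed grains as an F2 will not settle it. Pollen lacking the restorer tends to lose out in kotschyi cytoplasm, which makes a 3:1 expectation unreliable.

This recovery is documented in only a little greenhouse material, and background effects are just a plausible explanation. You might have a true nonrestorer, and these crosses will let you find out.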